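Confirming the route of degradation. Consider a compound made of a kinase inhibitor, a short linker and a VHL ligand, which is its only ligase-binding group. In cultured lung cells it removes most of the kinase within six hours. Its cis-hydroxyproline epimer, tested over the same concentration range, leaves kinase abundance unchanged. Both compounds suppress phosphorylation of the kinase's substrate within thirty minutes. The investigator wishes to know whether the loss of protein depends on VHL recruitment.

The epimer is the appropriate control here, and the ordinary reading holds. Inverting the hydroxyl-bearing carbon largely abolishes VHL binding while preserving target binding, so the loss of degradation supports a VHL-dependent mechanism.

Epimer comparisons become unreliable when they are used to divide activity between two ligases recruited by one molecule. The epimer may then reach a higher concentration inside cells and make up the deficit through its surviving arm. Such a molecule must be tested unchanged in wild-type and knockout cells. The present compound recruits only VHL, so there is no second arm through which extra exposure could compensate. The fall in substrate phosphorylation also indicates that the epimer enters the cells.

Proceed by normalizing total kinase to a loading control and then to vehicle. Plot both concentration series from independent replicates, and give the parent's half-maximal degradation concentration and maximal depletion. Describe the epimer as causing no degradation over the tested range, and report that the result supports a requirement for VHL recruitment.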